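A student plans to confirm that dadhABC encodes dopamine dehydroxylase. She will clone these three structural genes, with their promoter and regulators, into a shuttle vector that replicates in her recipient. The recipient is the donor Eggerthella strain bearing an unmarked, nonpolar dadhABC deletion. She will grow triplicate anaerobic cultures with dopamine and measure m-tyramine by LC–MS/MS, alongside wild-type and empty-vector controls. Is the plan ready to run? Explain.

Model answer: The insert holds only genes with recognisable jobs. Such a selection can fail when it separates an enzyme from helpers whose annotations conceal their importance. In Gordonibacter, this insert would be inactive, because the enzyme also needs dadhD–H, including a helicase-domain gene and a hypothetical gene. A move into that host should begin with the whole co-induced cluster.

For that failure to occur, however, a helper must be missing from the receiving cell. This recipient is the donor itself, lacking only the genes being returned. Since the deletion is nonpolar, the accessory genes are still present and expressed.

The plan is ready. She should introduce the insert as designed, add no further genes, and compare m-tyramine formation with her two controls.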